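Dear colleague,

Staining monkey blood cells for interferon is meant to show which ones respond to a stimulus. It reveals only what remains inside after secretion is blocked. Sooty mangabeys stop responding sooner than rhesus macaques, so a late block can make their response look absent.

Toxicologists can be late too. After a single harmful dose, a mouse's blood markers of heart injury may be back to normal when it finally looks ill, probably because they clear rapidly once leakage eases. In each case, lateness hides something real.

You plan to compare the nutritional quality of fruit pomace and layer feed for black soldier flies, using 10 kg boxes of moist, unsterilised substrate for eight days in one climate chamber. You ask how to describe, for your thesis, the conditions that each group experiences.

Your two treatments may run on different clocks, like the two monkeys, and a closing measurement shortchanges whichever peaks first. Some feeds heat early, probably through microbial activity, while others warm as the larvae grow. You could miss an early scorching and call that feed deficient.

Neither the chamber setting nor matching harvest readings will protect you, because diets can be more than 20 °C apart in between. Put a probe into the centre of every box on the first day, and read it at least daily. Plot those curves beside larval growth, and unless they stay close, don't attribute a weight difference to nutrition alone.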